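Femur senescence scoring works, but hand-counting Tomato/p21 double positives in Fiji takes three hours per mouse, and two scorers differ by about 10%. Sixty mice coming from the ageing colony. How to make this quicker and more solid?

I'd move the counting to QuPath, with automated nuclear detection and one locked classifier, so that people only review regions and overlays. Expect about a week of setup, then perhaps 15 to 20 minutes of hands-on time per mouse. A 10% difference between scorers is respectable, so your existing counts make a useful benchmark.

Define the regions first, for example a 1 mm band of metaphysis starting 0.25 mm from the growth plate, excluding cortex and folds. Segment on DAPI with the StarDist extension, which handles crowded marrow better than watershed. Start at about 0.5 µm per pixel, a probability threshold of 0.5 and just 1 to 2 µm of cell expansion. Classify on mean nuclear intensity for both markers, since Tomato enters the nucleus and its bright processes otherwise make neighbours look positive. Set cutoffs using Cre-negative tissue for Tomato, and isotype and known positive controls for p21.

If your Cre labels stroma, as Lepr-Cre does, add perilipin. Adipocytes inherit Tomato and their flattened nuclei look stromal, so fattier marrow could raise your count without more stromal senescence. How much this matters in ageing is uncertain, so first check who owns the positive nuclei in z-stacks from a few old mice.

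Validate on about 20 fields from six to eight mice that weren't used for tuning, spanning young and old. Compare individual calls with your scorers' consensus, and accept the pipeline if it agrees about as well as they do with each other, with no age-related bias. Then batch it blind on three spaced sections per mouse, aiming for at least 500 Tomato cells. Report double positives as a percentage of Tomato cells, plus Tomato cells per marrow area, with one value per mouse. Keep adipocytes and stroma separate, and the sexes too, since females can have more marrow fat.

The main trap is autofluorescence in old marrow, which can mimic an age effect. Image an empty channel and exclude objects that glow in it. Keep exposures fixed, mix ages within staining batches and include a reference section in each. Since p21 alone doesn't establish senescence, confirm lamin B1 loss or telomere-associated damage foci in a subset.

If thresholds fail, train QuPath's object classifier on a few hundred labelled cells. If you collect single fields, a Fiji macro with StarDist does the same job. Should segmentation remain unreliable, hand-count systematically sampled fields from a random start.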